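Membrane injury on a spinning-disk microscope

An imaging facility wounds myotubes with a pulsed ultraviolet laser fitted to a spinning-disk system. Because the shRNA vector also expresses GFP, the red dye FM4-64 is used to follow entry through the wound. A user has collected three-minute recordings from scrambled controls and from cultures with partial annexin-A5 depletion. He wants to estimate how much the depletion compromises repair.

Changing the laser and dye does not remove the variation in residual protein between cells. Short recordings may still leave something like half the depleted myotubes without a clear verdict, and tallying only the unmistakable leaks can underestimate the damage.

The more informative measurement comes later. Culture the cells on coordinate-marked glass, adding shRNA about eight hours after differentiation starts if annexin loss hinders fusion. Photograph and number the targets, then injure them in 2 mM calcium with a pulse most controls survive. Revisit every coordinate after sixty minutes. For each group, calculate the loss fraction as absent wounded cells divided by all cells wounded. Present repaired, unrepaired and undetermined traces as supporting data.

Laboratories have not all found the same pattern, so test it on the instrument at hand. Uninjured neighbors should remain, retained cells should pass a viability stain, and obvious leaks should predict detachment. The measure fails when depletion weakens adhesion or dead cells stay anchored, and it overlooks slow repair that ultimately succeeds.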